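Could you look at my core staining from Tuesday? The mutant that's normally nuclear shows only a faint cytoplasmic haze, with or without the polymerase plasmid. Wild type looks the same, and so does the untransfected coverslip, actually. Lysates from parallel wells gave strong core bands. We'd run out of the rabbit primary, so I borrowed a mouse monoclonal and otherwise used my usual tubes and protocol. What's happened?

Most likely you used your usual anti-rabbit secondary, which won't detect the borrowed mouse primary. That would leave the same background haze on every coverslip, including the untransfected one, and the strong bands show that core was expressed. I can't see the images here, but the label on the secondary tube should settle it.

If it says anti-rabbit, you can probably rescue Tuesday's samples:

- Soak the coverslips off in PBS, removing any nail varnish first. This is easiest with non-hardening mountant.
- Reblock for 30 minutes and reapply the mouse primary for an hour, since some may have been lost.
- Wash, add fluorescent anti-mouse at about 1:500 for an hour, then wash and remount. Try the nuclear mutant and untransfected control first, where the difference should be obvious.

If the secondary was already anti-mouse, check that it matches the monoclonal's isotype and your imaging channel. Then ask the lender whether the clone works on formaldehyde-fixed cells, since some only recognize denatured core and others need assembled capsids. Try 1:100 and 1:500 rather than carrying over the rabbit dilution, with a methanol-fixed coverslip alongside if you have cells available. Failing that, hold fixed spares in PBS at 4°C until more rabbit antibody arrives.

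This run tells you nothing yet about localization or polymerase, so leave the constructs and transfection as they are.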